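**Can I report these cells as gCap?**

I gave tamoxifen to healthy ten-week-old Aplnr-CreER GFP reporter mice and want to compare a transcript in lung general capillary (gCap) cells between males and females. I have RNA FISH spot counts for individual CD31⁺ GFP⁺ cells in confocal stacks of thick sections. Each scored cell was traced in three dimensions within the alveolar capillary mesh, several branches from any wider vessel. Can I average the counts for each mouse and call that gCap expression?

Aplnr-CreER labels mostly gCap cells in the lung, along with some endothelium in arteries and veins. That matters when a lung is dissociated and all CD31⁺ GFP⁺ cells go into one tube. Their positions are lost, their RNA is pooled, and a change in the share of venous cells can look like gene regulation. Finding Gpihbp1 does not settle the matter, since labeled venules express it too. Such a sample is only gCap-enriched and may need further validated gates.

In your case, you know where every measured cell sits. Each was traced within the capillary mesh, away from arterioles and venules, and its spots were counted individually. Labeled cells in other vessels contribute nothing to your averages. Aerocytes, the other endothelial cells of that mesh, are almost entirely unlabeled by this driver, so GFP and position together are good evidence of gCap identity.

Go ahead as you proposed. Average the counts within each mouse, compare the sexes with mice as the replicates, and report gCap expression, stating how you chose the cells.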